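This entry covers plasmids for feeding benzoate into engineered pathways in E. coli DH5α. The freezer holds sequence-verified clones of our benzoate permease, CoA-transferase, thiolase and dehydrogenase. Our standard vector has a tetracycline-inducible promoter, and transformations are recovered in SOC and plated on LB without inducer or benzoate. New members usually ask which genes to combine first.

Most people would start with permease plus transferase, but that small pair can be unclonable. Promoter leak and trace substrate from yeast extract probably strand CoA as benzoyl-CoA.

1. Put the thiolase and dehydrogenase on the same plasmid before or while joining the pair, because their products hydrolyze more readily, freeing CoA.
2. Keep them even if they are slow, because they need only match a trace flux.
3. Verify uptake and activation, because losing either could also rescue growth.

The mechanism is unproven. Comparing recovery on defined and rich media helps test it.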